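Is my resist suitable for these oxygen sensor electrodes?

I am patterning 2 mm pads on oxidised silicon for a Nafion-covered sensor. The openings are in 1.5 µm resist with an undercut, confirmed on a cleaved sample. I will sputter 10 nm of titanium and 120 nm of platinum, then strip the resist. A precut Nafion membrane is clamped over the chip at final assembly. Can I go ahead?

A coating's thickness on arrival is what the resist has to accommodate. Spin-cast Nafion arrives as tens of micrometres of liquid, which is the likely reason that 15–20 µm wells help isolate its pads during drying. Your patterned layer is sputtered, however, so it has no wet stage, and your membrane never meets the resist. The ordinary comparison therefore holds: 1.5 µm is more than ten times your 130 nm stack. Go ahead with the existing undercut resist, lift off normally and give the edges a routine inspection.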